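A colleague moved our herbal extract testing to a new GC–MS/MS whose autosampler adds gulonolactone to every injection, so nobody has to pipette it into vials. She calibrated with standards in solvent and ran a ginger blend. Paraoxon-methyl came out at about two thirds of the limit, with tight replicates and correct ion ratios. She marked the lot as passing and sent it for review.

Such readings arise by comparing a response in matrix with one in solvent, and gulonolactone need not equalize them. Although oxons are expected to read high, paraoxon-methyl and fenchlorphos oxon can read about half their true level. Limited evidence suggests that protectant and matrix together suppress them, even while other analytes improve. Provisionally double her reading and hold the lot. Compare spiked final extract, minus its unspiked response, with equivalent solvent standards, with and without protectant. Requantify by standard addition, confirming 70–120% recovery with an independent spike at the limit.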